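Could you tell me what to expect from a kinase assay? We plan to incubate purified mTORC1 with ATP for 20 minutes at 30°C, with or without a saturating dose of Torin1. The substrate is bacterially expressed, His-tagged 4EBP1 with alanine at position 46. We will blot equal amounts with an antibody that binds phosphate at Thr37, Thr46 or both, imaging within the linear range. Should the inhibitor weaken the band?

An antibody that accepts several states of a protein makes me pause, because adding states together lets a gain in one conceal a loss in another. With ordinary 4EBP1, inhibition can turn doubly phosphorylated molecules into singly phosphorylated ones that still bind. A steady band can then be mistaken for drug resistance, and you would need to capture the digested peptides and measure each form by mass against a labelled partner.

That requires at least two detectable forms, however. Alanine cannot be phosphorylated, and your purified reaction contains no wild-type substrate. At this pair of positions, each molecule either carries phosphate on Thr37 or carries none.

Expect a much weaker band with Torin1. Run the Western as planned, and read the decrease as reduced phosphorylation of Thr37.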